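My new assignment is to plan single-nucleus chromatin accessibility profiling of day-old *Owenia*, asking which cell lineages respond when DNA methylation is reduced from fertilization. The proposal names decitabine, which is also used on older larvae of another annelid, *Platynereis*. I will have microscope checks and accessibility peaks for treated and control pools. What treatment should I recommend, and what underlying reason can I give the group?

I can't take defects as evidence of demethylation. Cytidine analogs harm early *Owenia* while removing little methylation, and decitabine reportedly stops the first division. Why it demethylates older *Platynereis* is unknown. Toxicity unrelated to methylation might vary by species, or dose and timing might matter, but I can offer those only as possibilities.

I'll compare several compounds and doses against solvent, including zebularine and GSK-3484862, which is effective in *Nematostella* but unestablished in annelids. I'll postpone profiling until I've measured methylation in replicates, weighed loss against damage, and sized the design for a possibly small loss.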